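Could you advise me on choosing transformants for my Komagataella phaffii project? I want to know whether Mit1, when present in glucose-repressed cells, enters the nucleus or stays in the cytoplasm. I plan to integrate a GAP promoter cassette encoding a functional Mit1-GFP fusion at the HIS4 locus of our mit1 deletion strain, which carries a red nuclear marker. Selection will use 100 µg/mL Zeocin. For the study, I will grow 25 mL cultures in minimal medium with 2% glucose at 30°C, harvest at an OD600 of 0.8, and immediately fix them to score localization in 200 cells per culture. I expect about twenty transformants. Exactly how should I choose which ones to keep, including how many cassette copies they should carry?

My first instinct is to keep single-copy integrants, since excess Mit1-GFP could saturate a cytoplasmic anchor or the transport machinery and give a misleading location. But could one copy be too dim? GAP is strong on glucose, so I expect a visible signal, although a diffuse or unstable protein could be hard to see after fixation. Choosing the brightest colonies would favour the very artefact I want to avoid.

Could one copy already be too much? That worries me more. Native Mit1 is low on glucose, and it activates methanol utilization genes, so constitutive expression might alter both its distribution and the repressed state. However, you are asking where it goes when present, which justifies forced expression. Extra copies would only increase this risk.

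The fusion is functional, and the deletion removes competition from untagged Mit1, so neither gives me reason to raise the dose. Glucose should also remain plentiful at an OD600 of 0.8.

Would selection alone deliver the right clones? Zeocin at 100 µg/mL permits single copies without excluding tandem or ectopic insertions, so I need to measure copy number. Integration at HIS4 could also affect histidine prototrophy, depending on the host and vector, which growth in your medium will reveal.

I would therefore streak all twenty to single colonies, confirm both HIS4 junctions by PCR, and measure GFP copy number by qPCR or digital PCR against a single-copy gene such as ARG4. Keep three independent clones with exactly one intact cassette and normal growth in your medium, choosing at random among those that qualify, without regard to brightness or localization.

I am fairly confident that twenty will supply three and that they will agree, though their localization will describe GAP-driven Mit1. My one precaution is to fix the GFP-free parent alongside them, so that autofluorescence is not scored as cytoplasmic protein.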